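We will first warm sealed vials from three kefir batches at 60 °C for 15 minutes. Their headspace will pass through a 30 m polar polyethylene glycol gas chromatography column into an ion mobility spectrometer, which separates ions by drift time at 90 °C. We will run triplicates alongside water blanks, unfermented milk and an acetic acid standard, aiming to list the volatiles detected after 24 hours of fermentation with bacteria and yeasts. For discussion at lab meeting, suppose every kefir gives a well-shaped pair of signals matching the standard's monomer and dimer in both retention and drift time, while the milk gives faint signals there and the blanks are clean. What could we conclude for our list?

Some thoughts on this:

A sealed vial of kefir is still alive when it starts to warm, so we should ask whether the acetic acid could arise during the measurement. Microbial metabolism may speed up briefly, and any acetic acid bacteria could oxidise ethanol using the trapped oxygen. However, a small sample passes through their working temperatures within minutes, and 60 °C largely stops them. Against 24 hours of fermentation, that could nudge the amount but is very unlikely to explain its presence. Ethyl acetate hydrolysis is a similarly poor source, because simple esters react very slowly at kefir's mildly acidic pH.

The molecules also react inside the detector, where a protonated monomer picks up a second molecule as concentration rises. Two signals are therefore what we expect from one compound. Acetate esters can fragment into similar ions, but this happens after the column, so those fragments would appear at the ester's retention time. Polyethylene glycol holds acetic acid far longer than ethyl acetate or ethanol, and an impostor would have to match its retention and both drift times. Acid lingering from an earlier injection could do that, but it should also appear in the blanks, which are clean.

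That leaves the faint milk signals, which are unsurprising because milk contains a little acetate. With a pKa of 4.76, about 1% is in the volatile, uncharged form at milk's pH of 6.7, compared with roughly 65% at a typical kefir pH of 4.5. Souring alone would thus strengthen the headspace signal. This would matter if we were calculating how much the microbes produced, but it has no bearing on whether the compound is there.

We can confidently list acetic acid as detected in the headspace of all three kefir batches after 24 hours, identified against an authentic standard by retention and drift time. The monomer and dimer make one entry, with a faint signal also recorded in milk, and the work can go ahead as planned.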